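Lifetime FRET is meant to detect protein association from the shortening of a fluorescent tag's glow. For unknown reasons, a mutation can change that glow's duration even without a partner tag. If the mutant's baseline is longer, borrowing the wild-type reference makes its association look too weak.

Forensic software weighs whether someone contributed to a DNA mixture, given a stated number of contributors. In MaSTR, stating one too many can make the Simple likelihood ratio favour including a non-contributor, probably because the spare place offers more chances to match.

In both cases, the analyst supplies an uncertain value as a fact, and the calculation passes its error into the answer.

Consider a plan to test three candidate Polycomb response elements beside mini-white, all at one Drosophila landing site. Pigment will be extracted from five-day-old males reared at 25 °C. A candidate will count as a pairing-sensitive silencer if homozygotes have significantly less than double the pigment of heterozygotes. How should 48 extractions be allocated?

Eight for each of six genotypes seems natural, but "double" is supplied just as the reference lifetime and contributor number were. Any error in it becomes an error in silencing. Should the reporter alone rise sixfold, a candidate that rises threefold has halved the expected pigment, yet fails the test. Replication would only make that rejection more confident.

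The forensic analyst must try several plausible counts, whereas this baseline can be measured directly. It needs to be, because mini-white roughly doubles at some sites and rises far more at others, for no established reason.

Integrate the fragment-free reporter at the same site, and allocate six independent extractions to each of eight genotypes, using 30 to 50 age-matched male heads apiece. Divide each candidate's heterozygote/homozygote ratio by the control's. Our example scores (1/3)/(1/6) = 2. Propagate the error from all four means, and accept candidates that score clearly above 1.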